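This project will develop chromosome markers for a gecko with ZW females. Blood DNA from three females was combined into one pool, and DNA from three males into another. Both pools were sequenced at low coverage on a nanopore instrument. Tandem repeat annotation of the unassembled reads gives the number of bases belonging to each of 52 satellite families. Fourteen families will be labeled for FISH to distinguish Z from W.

We will divide each family's bases by the total sequenced in its pool and calculate the female/male ratio, R. Long-read totals still combine all chromosomes. Autosomal arrays therefore dilute W enrichment, and differences in arm position remain invisible. In pools this small, one donor's expanded autosomal array could also produce the highest ratio and a large absolute excess.

At least seven probes will consequently be chosen regardless of R. Priority goes to families on the sex chromosomes of related geckos, followed by those associated with ribosomal DNA, and then a mixture of highly and moderately abundant tandem families, the latter near 0.1–0.25% of the genome.

Up to seven will have R ≥ 2, no male reads or R < 0.75, taken in descending abundance in each direction. Rare, strongly female-biased families will remain candidates for W-exclusive probes.

Because evidence for this allocation is limited, acceptance will require consistent patterns in several geckos per sex, including available donors. We will record arm, position, site count and intensity, orienting shared signals by two-color FISH.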